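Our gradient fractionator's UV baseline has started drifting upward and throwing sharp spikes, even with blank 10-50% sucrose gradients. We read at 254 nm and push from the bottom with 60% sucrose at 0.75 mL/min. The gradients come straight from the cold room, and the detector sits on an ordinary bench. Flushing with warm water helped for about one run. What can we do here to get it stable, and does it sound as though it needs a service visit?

This sounds like bubbles from cold gradients outgassing in a warmer flow cell, so I wouldn't book a service yet. I'd work through these in order:

1. Remove the temperature difference. Degas the sucrose solutions, including the chase, under vacuum for 15 minutes and try a blank at room temperature. Real samples should stay cold, so use degassed solutions and ideally run the detector in the cold room, if it's rated for that. Condensation on the cell windows can also cause drift.
2. Clean the cell, since residue traps bubbles and would explain the brief improvement after flushing. Soak it in warm, mild detergent for 30 minutes, then rinse with water, 70% ethanol and water again.
3. Look for air getting in. Reseat the piercing needle and fittings, replace tired seals and prime the chase line fully.

To tell these from an electronic fault, warm the lamp for 30 minutes and record with stationary, degassed water in the cell. A flat trace points to the fluid path. If it still drifts and spikes with a clean, bubble-free cell, try a new lamp, and call for service if that fails.

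A smooth, reproducible rise through a blank can simply come from the sucrose and can be subtracted. Rinse with water after every session so that sucrose never dries in the cell.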